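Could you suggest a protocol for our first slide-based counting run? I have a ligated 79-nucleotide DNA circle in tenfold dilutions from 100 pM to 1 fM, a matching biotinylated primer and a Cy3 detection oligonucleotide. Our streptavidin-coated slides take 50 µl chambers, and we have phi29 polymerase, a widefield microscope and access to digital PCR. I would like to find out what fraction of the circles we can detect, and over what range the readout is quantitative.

Most people would begin with the buffer supplied with the enzyme, then try compaction oligonucleotides if the images looked poor. On your slides, that buffer produces dim, straggling objects with multiple maxima, so a circle may register as no spots or as several. Put 15% PEG 4000 in the amplification from the outset, and expect roughly one bright, round spot for each circle captured. Compaction oligonucleotides can leave you with over tenfold fewer, and using both brings no gain.

First, bind the primed circles for two hours at 37 °C in capture buffer, which is 5 mM Tris at pH 7.5, 1 M NaCl, 0.5 mM EDTA and 0.05% Tween-20. Keep the chambers wet. Save some input and the unbound liquid, then wash twice.

Next comes the step that matters most. Per chamber, mix 27.75 µl of water, 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs and 1 µl of polymerase at 10 U/µl. Seal, leave in a humid box at 37 °C for two hours, and wash twice. The best concentration is known for just one kind of slide, so run a middle dilution at 0, 10, 15 and 20%, and pick by spot number, intensity and roundness.

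Then add your Cy3 oligonucleotide at 100 nM in capture buffer with 10% dextran sulfate for ten minutes at 37 °C. Wash and photograph three or more fields at 20×.

For the detected fraction, multiply the mean field count by chamber area over field area. Divide that by input minus unbound circles, measured by digital PCR across the ligation junction. The answer should be close to one, although only around half of your input will have been captured.

For the range, plot log count against log concentration and look for a slope near one. Depending on your chambers, it should hold from about 1 fM to 10 pM. Your 100 pM spots will probably merge.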